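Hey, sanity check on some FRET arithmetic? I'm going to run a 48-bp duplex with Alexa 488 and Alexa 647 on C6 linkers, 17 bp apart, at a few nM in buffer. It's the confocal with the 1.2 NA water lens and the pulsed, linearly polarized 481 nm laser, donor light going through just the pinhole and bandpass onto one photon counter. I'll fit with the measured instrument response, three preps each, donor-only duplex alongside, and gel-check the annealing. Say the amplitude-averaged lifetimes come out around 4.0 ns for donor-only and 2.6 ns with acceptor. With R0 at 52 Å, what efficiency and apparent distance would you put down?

My first thought is that the lifetime formula assumes I'm recording pure excited-state decay, as I would with magic-angle detection or a dye that tumbles almost instantly. Here the excitation is polarized, there is no analyser, and the dye is attached to a slowly tumbling duplex, so some rotational relaxation will leak into the decay.

How much? Without an analyser, the signal is multiplied by about one plus half the anisotropy at low aperture, and the 1.2 NA lens reduces that coefficient. Alexa 488 on a C6 linker usually loses most of its anisotropy in a fraction of a nanosecond. That could add a fast component of roughly ten percent and pull down an amplitude-averaged lifetime, but it does so by nearly the same factor in both samples. I'd estimate that the ratio shifts by around one percent, which is only a few tenths of an ångström.

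The method also assumes that every donor has a working acceptor. A gel checks annealing but won't reveal dark Alexa 647. If a tenth of the donors lacked an active partner, the true efficiency would be about 0.39 and the distance about 56 Å, which is a modest shift.

Finally, R0 assumes mobile dyes, and the conversion assumes one separation. Flexible linkers make the first a reasonable approximation, even with Alexa 647 somewhat more hindered, and a 20% error in the orientation factor moves the distance only about 3%. They also spread the separations, which is why I'd keep the word "apparent".

Amplitude averaging is the right choice here, so I'd put down E = 1 − 2.6/4.0 = 0.35 and R = 52 × (0.65/0.35)^(1/6), or about 58 Å, good to roughly 3 Å. That sits comfortably with 17 bp, which spans about 58 Å along the axis before linker offsets.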